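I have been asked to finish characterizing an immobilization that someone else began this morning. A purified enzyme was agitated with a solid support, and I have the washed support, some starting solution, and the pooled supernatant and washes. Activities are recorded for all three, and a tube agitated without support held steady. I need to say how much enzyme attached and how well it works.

Activity can disappear from a solution while the protein responsible stays dissolved. Agitation with a support can cause exactly that, and my steady control cannot exclude it because it contained no support. If I equate lost units with attached enzyme, I may overstate binding and then blame the support for poor performance.

Since the enzyme is pure, I can follow its mass. I will assay protein in both liquids against buffer agitated with support, convert to total milligrams, and make sure nothing has precipitated. The difference is the bound mass. Dividing it by the mass offered gives my yield. Multiplying the bound mass by the starting units per milligram gives the activity I should expect on the support, and observed activity divided by that expectation gives my effectiveness.

I will also compare units per milligram before and after loading, since a fall beyond replicate scatter points to inactivation in the liquid. Until I have protein values, the recorded activities give me only a ceiling on yield and a floor on effectiveness.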